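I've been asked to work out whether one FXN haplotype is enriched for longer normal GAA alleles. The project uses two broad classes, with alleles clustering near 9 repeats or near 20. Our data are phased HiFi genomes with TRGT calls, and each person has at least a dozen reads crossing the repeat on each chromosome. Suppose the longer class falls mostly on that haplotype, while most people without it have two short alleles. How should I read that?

My first thought is whether I can believe the people with two short alleles. With 40× short reads, callers can get longer normal alleles wrong at this Alu-embedded repeat, and HipSTR often reports only the short one. Carriers then look homozygous, which biases exactly this sort of haplotype comparison. If I were making precise comparisons from those data, I would want long-read amplicons on everybody.

These are long-read genomes, though, and each chromosome has a dozen or more reads crossing the repeat. When someone is called short on both chromosomes, I have direct observations of both. There is no unobserved second allele that might be long.

Next, how much precision do I need? Sequencing counts can carry a systematic offset, and I would want independent sizing before presenting them as exact or using them as a benchmark. Here I am only separating clusters about eleven units apart. An error of a unit or two would not carry an allele from one cluster to the other. Long-read genomes that adequately span both alleles are sufficient for such classes, so amplicons would consume DNA and time without changing the answer.

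That leaves the ordinary analysis.

1. I'll apply our normal quality filters to the TRGT calls and view the reads for anything unusual.
2. I'll fix the class boundary before looking at haplotype labels, then classify each allele.
3. I'll link each allele to its SNP haplotype using the existing phasing.
4. I'll tabulate class against haplotype and estimate the difference in the proportion of longer alleles, with a confidence interval, accounting for any relatives.

If the interval supports a clear excess, I'll report that the haplotype is enriched for the longer normal class, and I'll accept the genotypes with two short alleles as called. I'm going ahead with the data we have.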